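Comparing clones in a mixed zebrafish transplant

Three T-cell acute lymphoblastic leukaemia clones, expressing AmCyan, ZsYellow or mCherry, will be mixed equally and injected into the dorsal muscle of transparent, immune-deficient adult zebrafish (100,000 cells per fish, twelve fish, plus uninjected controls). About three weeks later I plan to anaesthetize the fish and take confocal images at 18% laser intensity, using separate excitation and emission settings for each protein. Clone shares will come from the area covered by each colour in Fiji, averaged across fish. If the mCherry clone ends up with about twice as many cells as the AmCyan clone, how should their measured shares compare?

An injected lymphoblast spends three weeks dividing and spreading among its neighbours while continually making its fluorescent protein. During the few minutes of anaesthesia and transfer, it stays in place and its mature fluorophore persists. A brief scan at moderate power should cause little bleaching, so the population imaged is essentially the one that grew.

The question is whether each cell contributes a similar area. All three clones are small T lymphoblasts, and erasing a twofold difference would require AmCyan cells to be about 40% wider than mCherry cells, which is unlikely. Brightness differs between the proteins, and cyan light is attenuated more in tissue, but a superficial cell well above threshold counts much the same whether bright or very bright. Separate channel settings and the uninjected fish allow suitable thresholds to be chosen.

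Overlap is the more credible distortion. In a thick section or maximum projection, intermingled cells can make most pixels positive for both colours, pushing the ratio towards one. Confocal sectioning limits this, because in a slice about one cell thick, neighbours occupy different pixels and area fraction approximates volume fraction. Few double-positive pixels would confirm that this condition is met.

Measured in single optical sections at comparable depths, the mCherry share should therefore be roughly twice the AmCyan share, perhaps slightly compressed by overlap. If ZsYellow matched AmCyan, for example, the averages would be near 50% mCherry and 25% for each of the others, with individual fish scattered around those values.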